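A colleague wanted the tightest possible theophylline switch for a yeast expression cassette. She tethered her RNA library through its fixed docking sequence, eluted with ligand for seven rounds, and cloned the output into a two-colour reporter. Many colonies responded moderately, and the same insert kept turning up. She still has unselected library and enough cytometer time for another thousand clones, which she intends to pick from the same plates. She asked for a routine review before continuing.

Put the unselected library through about ten separate rounds on ligand-coupled resin, and spend those thousand measurements on the late pools. Her tethering enriched switches efficiently, but washed away RNAs that fold the docking sequence inward. The best regulator could be among them, and further picking will mostly yield duplicates. Resin does not reward switching, so she should keep screening even when nearly every colony is unresponsive, then retransform any exceptional ones. Support for this route is limited and a winner is not assured. Poor tethering of a hit would explain its earlier absence.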